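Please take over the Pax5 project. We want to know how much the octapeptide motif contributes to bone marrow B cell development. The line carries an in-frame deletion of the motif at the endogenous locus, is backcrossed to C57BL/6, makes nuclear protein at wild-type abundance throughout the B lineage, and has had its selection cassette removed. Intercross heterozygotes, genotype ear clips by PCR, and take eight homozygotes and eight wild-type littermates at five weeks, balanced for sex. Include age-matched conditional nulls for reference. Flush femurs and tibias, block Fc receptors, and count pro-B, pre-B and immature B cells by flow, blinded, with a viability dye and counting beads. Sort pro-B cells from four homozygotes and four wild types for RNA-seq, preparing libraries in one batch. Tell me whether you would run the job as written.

We start with the allele, because a deletion can disturb more than the motif it removes. A retained cassette could alter transcription, or the shortened protein could be degraded or stranded in the cytoplasm, leaving us studying Pax5 dosage. Here the cassette is gone and nuclear protein is at wild-type abundance throughout the lineage, so those explanations have little room. Backcrossing and littermate controls also make background an unlikely cause.

Next we take the cells from bone to tube. Flushing leaves some marrow against the bone surface, and staining loses more cells, but we have no particular reason to expect either loss to depend on genotype. Beads give us absolute numbers in the recovered suspension, so a fall in one population will not masquerade as a rise in another. The viability dye and Fc block deal with the main sources of false staining.

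At the cytometer, could mutant cells be present but fall outside our gates? CD19 is a Pax5 target, so this matters for the conditional nulls, whose progenitors can lose it. However, they are only a reference. The octapeptide is chiefly associated with recruiting Groucho corepressors, and the mutant retains its DNA-binding and transactivation domains, so wholesale CD19 loss is unlikely. A shift in intensity should be visible during ordinary gating against B220 and the stage markers.

Finally, we carry the sorted cells into RNA-seq. Comparing pro-B cells with pro-B cells limits distortion from altered population sizes, and one library batch avoids confounding preparation with genotype. Competition might expose a defect that steady-state marrow conceals, but that is a further question. Nearly normal counts would still tell us that the motif contributes little to these compartments at five weeks.

I would run the job as written. I am fairly confident that the remaining risks are small, and that the comparison with littermates will give us an interpretable measure of the motif's contribution, whether that turns out to be large or slight.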